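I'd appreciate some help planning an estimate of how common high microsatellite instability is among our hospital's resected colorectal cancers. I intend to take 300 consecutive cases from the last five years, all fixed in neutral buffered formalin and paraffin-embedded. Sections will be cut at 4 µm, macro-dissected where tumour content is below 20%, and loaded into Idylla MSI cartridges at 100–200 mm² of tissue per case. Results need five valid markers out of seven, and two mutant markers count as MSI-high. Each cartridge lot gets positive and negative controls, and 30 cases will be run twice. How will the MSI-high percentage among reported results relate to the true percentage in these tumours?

My first thought is whether 4 µm sections supply enough DNA, since the cartridge instructions are written around 5 and 10 µm sections. What matters, though, is tissue volume. The usual minimum of 50 mm² at 5 µm is 0.25 mm³, and your loading gives 0.4–0.8 mm³. A thinner cut slices through more nuclei, but that hardly matters for such short targets. You would have to lose roughly 40% of your smallest load just to reach the minimum, and a real shortage would mostly produce invalid markers.

Next I ask what else the processing does to the DNA. Formalin cross-links and fragments it and promotes cytosine deamination, while hot wax and storage add some damage. The assay, however, detects length changes in short homopolymers, which those lesions don't readily mimic, and a false positive needs two altered markers. Buffered fixative limits acid damage, and the cartridge is built to remove paraffin. Even if 3% of cases failed, with twice the usual MSI-high frequency among them, a true 15% would only fall to about 14.5%.

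Finally I think about the blade, water bath and scraping, which can transfer tissue or bring in normal cells. A stray fragment would be swamped by this much tissue, given ordinary cleaning. Dilution matters more, because MSI-high tumours are often mucinous or rich in lymphocytes. Your macro-dissection addresses that, provided the 20% is judged by nuclei and reached in the material loaded. I would expect only an occasional missed case.

So I expect the reported MSI-high percentage to closely match the true percentage in these tumours, with at most a slight underestimate, roughly under one percentage point. That is smaller than the sampling uncertainty of about four points either way for 300 cases at a prevalence near 15%. I would go ahead as planned and report the number of invalid results alongside the estimate.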